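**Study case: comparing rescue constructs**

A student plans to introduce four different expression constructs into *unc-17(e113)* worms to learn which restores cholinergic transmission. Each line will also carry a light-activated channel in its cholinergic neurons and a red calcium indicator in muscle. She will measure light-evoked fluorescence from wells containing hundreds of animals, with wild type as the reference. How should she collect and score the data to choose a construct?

**1. Can she count a wild-type peak as rescue?**

No. Under sustained stimulation, pooled *unc-17(e113)* animals already reach a normal calcium peak despite their severe vesicle-loading defect. A construct that did nothing could pass. The mutant differs by declining earlier, with its peak-normalised trace dropping below wild type after roughly 20–25 seconds.

**2. What should she record and establish before comparing constructs?**

She should start with cholinergic ChR2(C128S), muscle RCaMP and about 1,000 animals per well. Under continuous 590 nm imaging light, she should take a baseline and then apply blue light at 1.4 mW/mm² for 120 seconds. Subtracting the baseline and the blue-light offset gives ΔF(t). She then keeps each raw peak and calculates N(t) = ΔF(t)/ΔF(peak).

Her first run should contain the unrescued mutant and two wild-type pools, in three replicates, at standard and dimmer blue light. Equal peaks with a reproducibly earlier decline confirm that peak scoring misses the defect. Peaks that differ only in dim light suggest that the stronger stimulus was masking it. If the mutant's decline stays within wild-type scatter, she cannot use it to score this strain. If it separates, mean N(t) over 90–120 seconds is the first summary to try, with validation on fresh controls.

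**3. How should she decide which construct works?**

The early decline is known for the mutant itself, so she must check that it also tracks rescue. A wild-type-like curve is not proof of normal release, as the priming mutant *unc-18(e234)* shows by lacking the early decline. She can check by comparing a line whose rescue has been independently confirmed with the unrescued mutant and wild type.

If that line's decline shifts back towards wild type, she should run all four constructs beside the same controls, shortlist those with a normal peak and a restored decline, and confirm her choice by recording evoked currents.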